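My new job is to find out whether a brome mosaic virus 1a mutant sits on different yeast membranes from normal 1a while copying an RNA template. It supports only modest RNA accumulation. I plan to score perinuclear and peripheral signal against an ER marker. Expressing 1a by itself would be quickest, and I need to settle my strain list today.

Hepatitis C makes me wary of that shortcut. Some NS5A mutants bunch up from plasmids but not in replicons. Another bunches during replication while an equally crippled mutant stays spread out, which is the contrast I want. Even there, labs report differing patterns, so yeast must answer for itself.

I'll score replicating cells blind, after confirming equal RNA and 1a levels among the mutants, whatever 1a alone shows. My list will be wild type, my mutant and two similarly defective mutants from a distant region.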